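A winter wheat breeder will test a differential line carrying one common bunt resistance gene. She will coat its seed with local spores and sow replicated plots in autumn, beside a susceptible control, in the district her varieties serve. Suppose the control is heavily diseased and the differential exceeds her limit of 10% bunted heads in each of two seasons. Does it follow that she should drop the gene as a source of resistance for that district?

These percentages will come from autumn-sown local plots, the very conditions the crop must face. A cutoff can mislead when plants undergo long, constant cold and greenhouse growth, since some genes fail there yet hold outdoors. Her reasoning involves no such transfer between settings. Bunted heads divided by total heads directly estimates the disease that the gene permits in local fields under that inoculum. The control confirms infection, and the second season guards against an unusual year. With both values above 10%, she should apply her limit and drop the gene.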